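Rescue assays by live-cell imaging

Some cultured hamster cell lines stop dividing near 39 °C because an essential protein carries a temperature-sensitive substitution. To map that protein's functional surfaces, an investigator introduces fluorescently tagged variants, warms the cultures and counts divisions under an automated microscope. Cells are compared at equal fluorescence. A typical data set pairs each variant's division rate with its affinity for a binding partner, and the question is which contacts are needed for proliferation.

Such variants should be judged in cells cleared of the endogenous protein. Warming can abolish a protein's activity while sparing its ability to bind. This unlabeled remnant may then withhold the partner from a low-affinity variant, while tagged wild type competes successfully. Matching fluorescence does nothing to correct the resulting underestimate. The error can also run the other way: in proteins that oligomerize, endogenous subunits may help a defective variant rescue.

Deplete the endogenous product, for example with RNA interference against an untranslated region absent from the constructs. Confirm its loss by immunoblot, where the tag separates the two forms. Then image every variant again, including strong rescuers, in depleted and undepleted cells at the same restrictive temperature. A partly defective variant with normal affinity is a useful control, since its score should hardly move.

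Recovery limited to weak binders suggests competition, which restoring the temperature-sensitive protein can test. Defects seen after depletion are attributable to the variant. Published experience is mixed, so make this comparison before assuming any bias in a given line.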